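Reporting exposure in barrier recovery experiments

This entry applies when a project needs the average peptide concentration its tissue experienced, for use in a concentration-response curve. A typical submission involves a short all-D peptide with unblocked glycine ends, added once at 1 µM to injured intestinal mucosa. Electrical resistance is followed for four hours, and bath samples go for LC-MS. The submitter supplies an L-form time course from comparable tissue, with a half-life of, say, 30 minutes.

Glycine has no mirror-image form, so free terminal glycines remain open to brush-border enzymes even in an all-D peptide. Plotting response against the added dose can therefore overstate exposure severalfold.

1. Confirm the end groups. One unblocked glycine is reason to expect substantial loss. Do not use the estimate below for capped or cyclic peptides, or those with D-residues at both ends, which may be much more stable.

2. Set the provisional half-life at twice the L value, here 60 minutes. This choice matters most, because adjacent D-residues may only modestly slow trimming.

3. Compute the surviving fraction, f = 2^(−t/half-life), timing from addition. Here about 6% remains at four hours. Repeat at half and double the half-life to allow for uncertainty, giving 0.4% and 25%.

4. Calibrate from 1% of the dose, or lower if the margin requires, to above the dose. Verify sensitivity after quench dilution, because late samples will be weak, especially L controls.

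5. Track products shortened at each end and at both. The D form may favor a different product from the L form.

6. Measure the rate in a pilot, sampling several times within two predicted half-lives. Support for the twofold factor is slight, findings vary among laboratories, and tissue condition and area per bath volume affect the rate. Regress ln(concentration) on time and take −0.693/slope as the half-life. Check linearity before extrapolating, and confirm fragment formation, since adsorption and uptake also remove parent.

7. Report average exposure using the measured half-life. For first-order loss, it equals starting concentration × (1 − f) × half-life/(0.693 × t). The provisional figures give about 0.34 µM, a third of the nominal value.

8. Assay the major fragments mixed with parent before interpreting potency. They may oppose its action when in large excess, although their effect at levels formed in the bath is unsettled.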